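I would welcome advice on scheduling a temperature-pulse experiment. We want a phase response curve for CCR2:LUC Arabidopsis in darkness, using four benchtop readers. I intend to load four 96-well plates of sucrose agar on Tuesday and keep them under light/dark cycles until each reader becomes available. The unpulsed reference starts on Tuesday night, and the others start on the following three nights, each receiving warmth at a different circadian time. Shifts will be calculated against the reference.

Change the loading schedule first. Seedlings can peak about an hour later for every light/dark cycle spent in wells, so your last plate could show a three-hour delay without any pulse, along with more damping and unfittable traces.

Sow on four successive days, and transfer each batch late on its sixth day, recording from that dusk. When judging whether pulses weaken rhythms, report the fraction unfitted and include those seedlings with a relative amplitude error of 1. The drift estimate rests on limited evidence, so measure it in unpulsed, age-matched plates if waiting is unavoidable.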